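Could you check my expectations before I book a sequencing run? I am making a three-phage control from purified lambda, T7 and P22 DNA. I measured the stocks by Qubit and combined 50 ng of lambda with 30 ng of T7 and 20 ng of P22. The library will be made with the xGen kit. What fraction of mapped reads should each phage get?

Expect about 50% lambda, 30% T7 and 20% P22.

Qubit masses become misleading when a genome has glucosylated, hydroxymethylated cytosines, as T4 does. The dye appears to under-read that DNA about threefold, and single-stranded ligation recovers it fairly well, so a minor component gets roughly two to three and a half times its planned share. Severe loss comes with multiple displacement amplification instead.

None of your three phages carries that modification. Prepare the library as planned, divide each genome's mapped reads by the total, and compare directly with your input fractions.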